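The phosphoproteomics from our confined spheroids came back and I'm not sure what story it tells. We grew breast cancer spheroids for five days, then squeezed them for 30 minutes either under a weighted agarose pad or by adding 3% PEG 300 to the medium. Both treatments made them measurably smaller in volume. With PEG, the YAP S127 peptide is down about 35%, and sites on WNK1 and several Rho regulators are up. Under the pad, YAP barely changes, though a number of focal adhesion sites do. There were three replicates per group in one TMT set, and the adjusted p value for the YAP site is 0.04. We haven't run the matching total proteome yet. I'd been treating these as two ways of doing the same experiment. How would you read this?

I'd read these as two different experiments, with PEG producing a mild hyperosmotic response that may activate YAP, and the pad an adhesion response.

PEG 300 at 3% is about 100 mM, adding at least 100 mOsm/kg. It penetrates the spheroid and draws water from individual cells, and WNK1 phosphorylation fits that shrinkage well. A pad typically applies far less pressure, and can deform cells and expel intercellular fluid with little change in cell volume.

Stress this mild can lower YAP phosphorylation, because WNK activates OSR1 (OXSR1), which restrains Hippo kinases through RhoB and F-actin. Adding 200 mOsm/kg or more tends to raise it instead. Your sites fit the mild response, but results vary between labs and it may not hold for PEG or spheroids, so keep three readings open:

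1. S127 phosphorylation really fell. This is my favorite, and TMT ratio compression may understate it.
2. The peptide gained another phosphate. Osmotic stress can induce S128 phosphorylation through NLK, which could deplete the singly phosphorylated form, though mainly at higher doses.
3. Total YAP fell. That is less likely so quickly, but still untested.

I'd proceed in this order:

1. Inspect the spectra for S127 versus S128 localization and doubly phosphorylated forms. Check whether other LATS sites, such as S109 and S397, also fell.
2. Test PEG directly against the pad statistically, since significance in only one doesn't establish a difference.
3. Run the total proteome, ideally from retained unenriched material.
4. Repeat at 10, 30 and 120 minutes, measuring YAP localization, pS127, total YAP and phospho-SPAK/OSR1 for WNK activity. Add CYR61 and CTGF qPCR at two to four hours. Keep PEG in the washes and harvest pad samples quickly, since these signals reverse within minutes. Stay at 3%, as more PEG could flip the effect.
5. Include sorbitol at matched, measured osmolality, and large dextran, which compresses the spheroid from outside. If sorbitol mimics PEG and dextran resembles the pad, cell shrinkage is the likely distinction. Add 0.2 and 0.4 M sorbitol to check for the reversal.
6. If the drop repeats, knock out OXSR1, which should abolish it if this pathway is responsible.

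Include an unweighted pad to control for contact and restricted diffusion, and measure individual cell volumes if you can. If YAP localization and targets stay flat, I'd build the story around volume regulation versus adhesion signaling.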